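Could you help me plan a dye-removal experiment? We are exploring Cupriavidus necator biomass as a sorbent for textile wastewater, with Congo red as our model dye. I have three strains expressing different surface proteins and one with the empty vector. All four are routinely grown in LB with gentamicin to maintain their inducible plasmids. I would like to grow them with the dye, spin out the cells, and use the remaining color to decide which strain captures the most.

The most important change is to stop using gentamicin before the cells meet the dye. The antibiotic can precipitate Congo red, probably because they carry opposite charges, and you would credit that removal to your sorbent. Putting it in the blank too is not a dependable fix. You would have less dissolved dye to work with, and precipitation may differ when cells are present.

1. Test the medium first, since this effect has been seen in LB but its size is unmeasured. Incubate and spin sterile dye broth with and without each additive, including the inducer. Your final recipe should give no red pellet and no drop in absorbance.
2. Raise the overnights under gentamicin selection, harvest the cells, and take them up in antibiotic-free LB.
3. Inoculate all four strains at OD600 0.05 into LB with inducer and 40 µg/mL Congo red, without gentamicin.
4. Include uninoculated dye broth and an undyed culture of each strain. These also receive no gentamicin.
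5. Incubate the whole set together, unshaken. Disperse any surface films, spin for five minutes at 14,000 × g, and measure the liquid at 490 nm against plain LB.
6. Work out the percentage captured as 100 × [1 − (S − B)/C]. Here S is the dyed culture's reading, B is the undyed culture's, and C is the uninoculated broth's. If the strains grow unequally, express capture per unit of biomass.
7. Plate dispersed endpoint cultures with and without gentamicin. The selective count divided by the nonselective count estimates the fraction still carrying the plasmid.

Plasmid loss would tend to make a useful surface protein look weaker than it is. If loss is heavy or uneven among strains, incubate for less time, move the gene into the chromosome, or switch to a marker whose antibiotic passes step 1.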